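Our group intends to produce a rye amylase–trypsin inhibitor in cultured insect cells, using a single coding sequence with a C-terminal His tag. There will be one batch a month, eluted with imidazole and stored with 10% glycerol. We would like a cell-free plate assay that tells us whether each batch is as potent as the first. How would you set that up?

**Best answer:** Start by asking where your knowledge of this protein's activity comes from. Family names usually record what material from the natural source does. One chain expressed elsewhere may have different companions, sugars or folding, and may not do the same thing.

If you pick amylase or trypsin from the name, your first rye batch could score zero. You would have no reference for later batches, and might blame a perfectly consistent production process.

Wheat gives grounds for that suspicion. Its 0.19, CM1 and CM3 made in Pichia can inhibit neither enzyme, and the same goes for CM3 made in human cells. The explanation remains open. Human-cell CM3 does inhibit α-glucosidase, which is its best-supported readout, but that makes the enzyme only a candidate for rye.

Look for evidence on your exact subunit in your host. Failing that, screen fresh protein against all three enzymes. First exchange it into phosphate, because imidazole and glycerol can interfere with glucosidases. For that enzyme, start at about 0.1 U/mL and pH 6.8, with p-nitrophenyl-α-D-glucopyranoside near or below its Km, and read at 405 nm. Adopt a target only if inhibition increases with dose and a mock purification is inactive, then compare batches by IC50.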